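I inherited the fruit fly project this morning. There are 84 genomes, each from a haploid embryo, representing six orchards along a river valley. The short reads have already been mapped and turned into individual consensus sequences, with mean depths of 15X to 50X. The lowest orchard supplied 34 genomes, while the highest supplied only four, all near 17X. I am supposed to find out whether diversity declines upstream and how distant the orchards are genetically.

Normally I would keep only positions called in every fly, but that would strip out much of what I am measuring. Variable positions drop out most readily, and I have 84 chances to lose each one. The survivors would resemble the reference, however consistent the samples looked.

I still have to handle depth, since thinly sequenced genomes understate distances and could fake an upstream decline. I will do it by choosing flies.

After masking doubtful calls fly by fly, I will divide each pair's mismatches by all their jointly called positions. Then I will graph depth against distance to the reference and to a fixed panel roughly equally related to every orchard. The start of the plateau becomes my minimum depth. Flies above it supply π and Dxy, as within-orchard and between-orchard averages per arm.

If the top orchard misses the cutoff, I will report only its π divided by that of bottom-orchard flies near 17X, across the same regions. Before interpreting anything, I will check for leftover depth effects and rerun without inversions and admixed tracts.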